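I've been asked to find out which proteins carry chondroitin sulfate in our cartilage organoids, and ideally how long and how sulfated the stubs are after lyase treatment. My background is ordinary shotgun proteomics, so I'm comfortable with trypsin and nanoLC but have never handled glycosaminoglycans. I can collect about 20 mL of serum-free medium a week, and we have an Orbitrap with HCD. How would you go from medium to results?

I'd digest with trypsin, enrich the glycosaminoglycan-bearing peptides by anion exchange, trim with chondroitinase ABC and run positive-mode HCD. That gives you proteins, attachment sites and stub compositions together. Practice on bikunin or commercial aggrecan first.

Start with 10 to 20 mL of medium, plus an unconditioned blank. Clear it by centrifugation, concentrate on a 10 kDa filter, exchange into ammonium bicarbonate, then reduce, alkylate and digest overnight. Load onto a strong anion exchange spin column in 50 mM sodium acetate, 200 mM NaCl, pH 4. Wash well, then elute with 0.4, 0.8 and 1.6 M NaCl. A dimethylmethylene blue assay on the starting medium and desalted fractions tracks recovery.

Desalt thoroughly on a PD-10 column, because salt inhibits the lyase and C18 retains intact chains poorly. Digest each fraction with about 10 to 50 mU of protease-free chondroitinase ABC in 50 mM Tris, 60 mM sodium acetate, pH 8, at 37 °C for three hours to overnight. Rising absorbance at 232 nm confirms activity. Clean up on C18 and run your usual gradient from about 2% acetonitrile, with gentle source settings (spray near 1.8 kV) and stepped collision energies around 20, 30 and 40.

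Extract m/z 362.11 to find candidate spectra. Search semi-tryptically in Byonic or MSFragger, allowing a labile 993.281 Da linker hexasaccharide on serine, with sulfate (79.957), phosphate (79.966), sialic acid and extra disaccharides (379.111) as options. Check sulfate versus phosphate manually. Stubs are usually six sugars long regardless of the original chain length, which needs a gel or size exclusion before lyase treatment.

Count each stub's sulfates from its precursor mass in the same run, since HCD strips them but loss in a gentle source appears limited. To check yours, overlay precursor traces 79.957 Da apart. Separate peaks support real glycoforms, while exact coelution may mean source loss, so soften the settings and treat those counts as minimums.

Expect aggrecan to dominate. Its clustered sites often need Glu-C as well, and a long gradient helps reveal minor carriers. If the medium yields little, extract the organoids in 4 M guanidine hydrochloride and exchange into urea before digestion, since much of the proteoglycan stays in the matrix.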